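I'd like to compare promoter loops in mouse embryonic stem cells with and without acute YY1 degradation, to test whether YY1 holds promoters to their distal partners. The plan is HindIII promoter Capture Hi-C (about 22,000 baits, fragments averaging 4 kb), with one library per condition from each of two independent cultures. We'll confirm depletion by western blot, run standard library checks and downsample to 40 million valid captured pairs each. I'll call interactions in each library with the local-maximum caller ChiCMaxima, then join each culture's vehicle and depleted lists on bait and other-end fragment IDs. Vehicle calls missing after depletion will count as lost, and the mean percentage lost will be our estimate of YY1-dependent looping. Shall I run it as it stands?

If YY1 holds promoters to their partners, depletion should flatten contact peaks, and vehicle calls should go missing from the depleted list. But what would I see if YY1 did nothing? The western covers failed degradation, and library checks and downsampling cover unequal quality and depth. None of these tells me whether an unchanged loop gets called on the same fragment twice.

Forty million pairs over 22,000 baits gives me about 1,800 per bait on average. A megabase on either side holds about 500 fragments, and many pairs fall very near the bait or outside that window. A distal fragment will therefore have a few reads, or perhaps tens at a peak. A count of 15 carries about 25% sampling noise, which could easily exceed the true difference between neighbouring fragments.

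ChiCMaxima picks the local summit of that profile. Smoothing helps locate the peak region, but its summit can still shift by a fragment or two between libraries. My exact ID join would score every such shift as a lost loop, along with weak peaks that slip below threshold by chance. Labs disagree on how often exact calls fail to recur, but I could see a large percentage lost with no biological change, and averaging two cultures would preserve that bias.

Comparing my two vehicle lists would show roughly how much loss appears without depletion. Allowing nearby matches would rescue shifted summits, but not threshold dropouts, so I need to ask whether the contact signal itself falls.

I won't run the analysis as it stands. I'll keep the libraries, merge nearby calls from all four into common windows, and compare bait-normalized counts between conditions within each culture. I'll report the fraction of windows weakened in both cultures, judged against vehicle-to-vehicle variation, as a provisional estimate of YY1-dependent looping.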